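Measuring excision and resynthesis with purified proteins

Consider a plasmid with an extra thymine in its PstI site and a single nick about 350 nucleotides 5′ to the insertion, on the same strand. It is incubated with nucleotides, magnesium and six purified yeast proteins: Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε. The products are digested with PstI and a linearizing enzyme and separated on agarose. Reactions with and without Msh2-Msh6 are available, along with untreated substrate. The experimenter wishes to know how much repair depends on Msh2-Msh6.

The protein list contains no Mlh1-Pms1, and the only starting nick lies far from the diagnostic site. This matters because PstI can nick the insertion-free strand of an unrepaired +T site. When an endonuclease cuts the other strand within about five nucleotides, false product appears, and measuring it requires a polymerase-free reaction that retains all the nicking proteins, Msh2-Msh6 included. Here no protein supplies that nearby incision. A molecule nicked by PstI alone still migrates at full length after linearization.

The polymerase also permits the ordinary control. With polymerase δ, removing Msh2-Msh6 can release strand displacement and overstate background, so mispair dependence is tested with the binding-defective F337A complex instead. Polymerase ε does not displace strands. The existing reactions can therefore be analyzed in the usual way.

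First, inspect the digest of untreated substrate. It should consist essentially of full-length linear DNA, showing that the starting material resists double-strand cleavage by PstI.

Second, use an unsaturated image to measure the full-length band and both product bands in each reaction lane, correcting for local gel background.

Third, add the two product intensities and calculate:

Percent cleaved = 100 × products / (products + full-length linear DNA).

Fourth, subtract the percentage obtained without Msh2-Msh6 from that of the complete reaction. The omission lane estimates site restoration caused by nonspecific Exo1 excision followed by gap filling. If it accounts for much of the total, lower the Exo1 concentration and repeat the pair.

Finally, report both raw percentages and their difference, with the variation among independent reactions. The difference is the estimate of Msh2-Msh6-dependent repair, and no additional correction for endonuclease nicking is needed.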